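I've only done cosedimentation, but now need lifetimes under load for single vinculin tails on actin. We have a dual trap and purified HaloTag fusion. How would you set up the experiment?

I'd use a three-bead assay, holding an actin filament between your traps over a pedestal sparsely coated with vinculin tail.

Fix 1.5 micron silica pedestals to a coverslip with nitrocellulose, coat with BSA carrying HaloTag ligand, and block with 1 mg/mL casein. Add the fusion at about 1 nM, then wash. Suspend biotinylated, fluorescent phalloidin actin between 1 micron streptavidin beads in your cosedimentation buffer plus oxygen scavenger. Start at 0.05 to 0.1 pN/nm with 2 to 3 pN pretension.

Step the stage back and forth along the filament, holding whenever binding produces a force offset, and time the release. Vary the step to cover roughly 2 to 20 pN, recording at 10 kHz. Dilute until about one pedestal in ten binds repeatedly within a few minutes, and take lifetimes from those that always release in single steps. Tally pedestals that bind only once separately, since that event may be adsorbed protein pulling off the blocking layer. To check, incubate ligand-free pedestals with the fusion, and wash more thoroughly if they bind repeatedly. Pedestals without vinculin should be essentially silent.

Keep the two directions separate, because vinculin holds longer when actin is pulled pointed end first. Assigning polarity requires marked filaments or a myosin reference. Aim for 50 to 100 events per force bin and direction across several filaments.

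Add force feedback if the load drifts during long events. If surface sticking dominates, switch to PEG passivation. Practice making dumbbells first, using filaments around 10 microns long and cut pipette tips, since this is the hardest step to learn.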